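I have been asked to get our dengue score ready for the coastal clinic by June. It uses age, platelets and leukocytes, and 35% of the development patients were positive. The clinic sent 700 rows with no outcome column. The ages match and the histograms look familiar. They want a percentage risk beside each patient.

The usual move is to estimate prevalence by expectation-maximisation, but that can turn minor clinic differences into phantom dengue, perhaps a fifth too much. Familiar histograms won't protect me. Simple averaging might land closer, though it drifts towards 35% and can miss badly either way.

So my first request is laboratory confirmation for about 400 consecutive eligible patients, giving prevalence π within five points. I'll multiply everyone's predicted odds by [π/(1 − π)]/(0.35/0.65), convert back to percentages, and check those against confirmed patients I have kept aside.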